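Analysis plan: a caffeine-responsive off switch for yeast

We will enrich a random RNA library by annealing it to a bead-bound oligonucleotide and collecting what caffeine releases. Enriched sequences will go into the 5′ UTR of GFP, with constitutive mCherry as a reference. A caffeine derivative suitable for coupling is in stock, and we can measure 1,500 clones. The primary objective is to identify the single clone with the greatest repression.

Because annealing excludes aptamers whose docking sequence is internally paired, potentially including the strongest repressor, half the starting library will undergo separate column SELEX on caffeine resin. We will score GFP/mCherry without caffeine divided by GFP/mCherry with it, initially for 100 clones per pool. Once capture hits repeat, all remaining measurements will go to late column pools, even those with medians near one. We will rank individual clones and retransform outliers. Evidence on how often columns win is thin, so we will test whether confirmed column hits anneal to the oligonucleotide.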